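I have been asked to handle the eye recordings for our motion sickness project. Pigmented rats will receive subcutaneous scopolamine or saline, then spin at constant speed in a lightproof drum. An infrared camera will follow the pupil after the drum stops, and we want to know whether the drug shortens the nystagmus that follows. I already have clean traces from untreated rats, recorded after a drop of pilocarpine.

These traces come from fitting the pupil's outline in each frame, so the pupil must stay small enough to clear the eyelids. Its size is set by a muscarinic sphincter pulling against an adrenergic dilator. My clean traces depended on pilocarpine activating the sphincter, and scopolamine will block exactly those receptors. More pilocarpine would face the same block while adding systemic risk.

I therefore need to weaken the dilator too. I will add brimonidine 0.2%/timolol 0.5%, since brimonidine reduces noradrenaline release. Every rat gets this and pilocarpine at every recording, saline animals included, or I could not separate the drops' effects from scopolamine's.

The support for this is practical experience in mice, so rats need their own pilot. I will try brimonidine/timolol at injection and pilocarpine five minutes later, wick away the excess, and find the smallest volumes that keep a scopolamine-treated rat trackable in darkness. I will also correct calibration for pupil diameter and watch alertness and temperature, because brimonidine can sedate and timolol can slow the heart.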